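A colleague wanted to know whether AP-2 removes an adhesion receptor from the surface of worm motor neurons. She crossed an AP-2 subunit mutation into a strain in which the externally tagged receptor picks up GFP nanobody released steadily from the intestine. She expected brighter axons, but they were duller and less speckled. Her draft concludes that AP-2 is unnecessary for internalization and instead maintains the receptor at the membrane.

Find out first where the wild-type fluorescence resides. Integrate the speckles and the diffuse signal separately, then use RAB-7 and AP-2 overlap to help distinguish endosomes from surface clusters. Steadily supplied nanobody accumulates inside with its receptor, and acid and proteases need not erase it. If that pool dominates, duller axons with fewer speckles are what failed internalization predicts. With four-fifths of the light inside, surface signal would have to rise fivefold just to offset a complete block. The draft's conclusion should wait for this measurement and for checks of receptor expression and nanobody secretion.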